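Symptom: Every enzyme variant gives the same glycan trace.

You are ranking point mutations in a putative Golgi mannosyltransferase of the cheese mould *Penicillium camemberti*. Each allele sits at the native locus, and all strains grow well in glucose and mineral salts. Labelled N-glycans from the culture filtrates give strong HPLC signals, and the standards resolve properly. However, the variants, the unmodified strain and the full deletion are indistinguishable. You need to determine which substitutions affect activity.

A glycan profile records only what cells made under those growth conditions. Minimal medium, for instance, leaves *Aspergillus fumigatus* without the Och1-dependent peaks it produces in Sabouraud broth. Your variants cannot be ranked until parent and deletion differ.

Pilot those two in Sabouraud and other media beside your present one, since this mould's requirements are unknown. Share each batch between strains and analyse sterile broth for background. Include the normal allele under a constitutive promoter, where new peaks demonstrate a working enzyme. Rank the variants in whichever medium reveals the product, or express them all constitutively.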